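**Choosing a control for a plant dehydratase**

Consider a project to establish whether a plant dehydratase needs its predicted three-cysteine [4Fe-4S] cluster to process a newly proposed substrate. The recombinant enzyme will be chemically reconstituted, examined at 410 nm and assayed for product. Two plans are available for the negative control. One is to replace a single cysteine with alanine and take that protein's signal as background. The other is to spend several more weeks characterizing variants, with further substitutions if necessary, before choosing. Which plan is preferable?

The customary choice is the single substitution, but it assumes that losing one ligand leaves a protein inactive even after reconstitution. That assumption fails for Thermotoga maritima LarE. Its single variants have about half the wild-type A410/A280 after aerobic purification, yet once reconstituted they have almost normal absorbance and about two-thirds of the coupled-assay signal. Subtracting such a control would remove real activity and could make a cluster-dependent reaction seem independent of the cluster.

For the dehydratase this is a risk to be tested, and the second plan tests it.

First, purify wild type and the three single variants by one procedure. Compare A410/A280 immediately at 100 μM protein, keeping air exposure equal so that oxygen damage is not mistaken for an effect of mutation. A reduced ratio identifies a spectral defect, which alone does not establish a ligand.

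Second, incubate the proteins in parallel, without oxygen, with DTT, excess iron and a sulfur source. Desalt them and repeat the spectra, noting whether any earlier difference has disappeared.

Third, and most important, measure the activity of each reconstituted variant while keeping it anoxic. Include a no-enzyme blank to define background and a wild-type dilution series to show how signal depends on enzyme amount. If a single variant has no cluster peak and only background activity, while wild type has its cluster and is active, that variant is a valid control and no more constructs are needed.

Fourth, if clear activity survives, prepare the pairwise doubles and the triple, and look for a progressive decline. Confirm that the triple folds, since an unfolded protein would be inactive whatever the role of its cluster. Reconstitute it to find how much absorbance arises without the three cysteines. When it is folded and its activity lies at background, use it as the control for the new substrate.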